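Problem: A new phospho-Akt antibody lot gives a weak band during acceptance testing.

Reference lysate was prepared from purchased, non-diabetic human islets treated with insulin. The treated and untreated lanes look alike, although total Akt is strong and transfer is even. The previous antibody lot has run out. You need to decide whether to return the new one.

Likely cause: The reference may contain little phospho-Akt. After isolation and delivery, human islets frequently respond poorly to insulin and IGF-1, partly because overactive mTOR/S6K1 suppresses IRS signaling. Raising the hormone dose is unlikely to overcome a block downstream of its receptor.

Remedy: Remake the reference with that feedback relieved. Let islets recover overnight in CMRL-1066 containing 10% serum and about 5 mM glucose. Treat groups of 150 in 1 mL with 100 ng/mL IGF-1 plus 10, 20 or 50 µM MSDC-0160 for 90 minutes at 37°C. Prepare vehicle and single-agent groups alongside. Leave out lithium, which can prevent the rescue. Rapamycin is a poor substitute here because it can inhibit mTORC2, the Ser473 kinase. Rinse cold, then lyse by sonication with protease and phosphatase inhibitors.

Verification: Look for the strongest Thr308 and Ser473 signals in the combination, with reduced phospho-S6, each normalized to its total protein. Use the lowest effective dose. This remedy has not worked uniformly across labs, so confirm the lysate with an independent antibody before rejecting the lot.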